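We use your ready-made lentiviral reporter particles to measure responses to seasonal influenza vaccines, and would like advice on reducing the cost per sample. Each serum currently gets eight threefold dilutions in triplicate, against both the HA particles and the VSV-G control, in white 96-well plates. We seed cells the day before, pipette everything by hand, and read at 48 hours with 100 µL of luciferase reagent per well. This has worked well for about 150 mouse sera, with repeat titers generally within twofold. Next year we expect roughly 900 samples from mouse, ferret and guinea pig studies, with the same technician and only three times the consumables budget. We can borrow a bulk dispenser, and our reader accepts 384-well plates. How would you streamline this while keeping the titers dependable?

I'd move to 384-well plates in duplicate, which should more than halve your cost per sample.

1. Keep eight HA dilutions, but run the control at only the two highest serum concentrations, cutting 48 wells to 20. Run full control curves on inhibitory samples.
2. Bulk-dispense cells and reagent, starting with 3,000 to 5,000 cells, 40 µL of culture and 20 µL of reagent. Retitrate the particles and fill edge wells with PBS.
3. Bridge 20 to 30 existing sera, looking for agreement within twofold without consistent bias, and put a reference serum on every plate.
4. Pilot ferret and guinea pig pre-bleeds early, since their nonspecific inhibitors often require receptor-destroying enzyme. Even treated, heated ferret sera can inhibit VSV-G, causing needless repeats. Keep VSV-G for mice, try RdPro (a modified RD114 envelope) for ferrets and test both for guinea pigs, confirming flat control curves before ordering.

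If manual 384-well transfers prove awkward, the same 20-well design in 96-well plates with half the reagent should also meet your budget.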